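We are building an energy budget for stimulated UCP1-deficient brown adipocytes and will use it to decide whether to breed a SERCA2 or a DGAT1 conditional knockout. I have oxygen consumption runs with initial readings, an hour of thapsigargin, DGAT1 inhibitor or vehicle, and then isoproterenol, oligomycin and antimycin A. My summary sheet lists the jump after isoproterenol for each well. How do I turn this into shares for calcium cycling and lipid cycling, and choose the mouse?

Most people would divide each inhibitor's jump by the vehicle jump and assign the missing portion to that pathway. That could have you breeding the wrong mouse. Thapsigargin can raise resting respiration without altering the stimulated peak, and your sheet would credit that whole rise to calcium cycling. Subtracting inhibitor-only wells does the same, since it assumes that drug and agonist effects add. Rebuild the inputs first.

1. Plot the raw traces. Extract the initial untreated rate (B), the rate after an hour of inhibitor (D), and the isoproterenol peak (P).

2. Tabulate D − B, P − B and P − D for every group. Your sheet currently holds only the last of these.

3. Using group means, calculate each sensitive fraction as 1 − (P − B)drug / (P − B)vehicle. Use these values in the budget. An inhibitor that reduces P − D but leaves P − B intact has earned its pathway no share.

4. Check that oligomycin removes the response, because both cycles consume ATP. Wherever P − B falls, rule out toxicity.

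5. Before entering a zero, test headroom with FCCP in parallel wells. A ceiling, compensation or drug binding to albumin could conceal a contribution. Also try SERCA2 knockdown and 20 μM BAPTA-AM, with combined ATGL and HSL inhibition as a positive control that should remove most of the response.

6. Choose the target whose inhibition reproducibly lowers P − B in healthy cells. Do not force the fractions to total 100%, since pathways can overlap or compensate.

In cultured mouse cells of this type, expect a SERCA fraction near zero and a DGAT1 fraction around half. The evidence is thin and may not extend to beige fat or whole animals, so let your recalculated data and the knockdown guide the decision.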